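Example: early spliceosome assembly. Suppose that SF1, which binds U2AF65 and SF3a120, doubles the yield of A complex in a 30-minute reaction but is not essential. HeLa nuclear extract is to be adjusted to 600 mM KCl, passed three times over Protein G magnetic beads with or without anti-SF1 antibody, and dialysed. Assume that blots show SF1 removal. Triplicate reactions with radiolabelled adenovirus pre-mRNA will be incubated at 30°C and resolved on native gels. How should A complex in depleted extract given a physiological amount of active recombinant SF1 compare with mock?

If I imagine the add-back failing despite a clean SF1 blot, the obvious hidden step is that the beads also took out U2AF65, or U2 snRNP through SF3a120. Both are needed for A complex, beads without antibody would not reproduce their loss, and recombinant SF1 could not replace them.

How likely is that here? The depletion is done at 600 mM KCl, which should substantially weaken these contacts. SF1 binds U2AF65 through a short motif that combines a buried tryptophan with charged interactions, and its contact with SF3a120 is a transient recruitment interaction. Some association could survive, and three passes would compound the loss. But to spoil the rescue, enough would have to leave with SF1 to make an abundant factor limiting for a trace amount of labelled substrate. At this salt concentration, I expect only modest losses. Blots for U2AF65 and SF3a120 would confirm that, but I see no reason to predict failure.

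I also wonder whether high salt, repeated bead handling and dialysis could damage the extract. They may lower its activity somewhat, but the mock goes through the same steps, and salt-dissociated splicing components generally reassemble on dialysis. That should affect absolute yield much more than the comparison.

Finally, antibody leaking from the beads could neutralize the added SF1, and the mock would not reveal it. That would require carryover comparable to the amount of SF1 added. Protein G holds suitable IgG well at this salt concentration and near-neutral pH, so I consider that unlikely.

I therefore expect a physiological amount of active recombinant SF1 to restore A complex to approximately the mock level at 30 minutes. Depleted extract alone should give about half the mock yield, so the add-back should roughly double it.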